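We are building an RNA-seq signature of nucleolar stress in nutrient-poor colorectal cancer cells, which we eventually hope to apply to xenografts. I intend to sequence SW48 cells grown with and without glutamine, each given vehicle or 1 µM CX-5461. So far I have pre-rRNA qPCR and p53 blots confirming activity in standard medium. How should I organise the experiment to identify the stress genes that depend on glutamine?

First find a dose that works without glutamine. In that medium, 1 µM can change neither pre-rRNA nor p53, despite continued production of uL5 and uL18. Much of the p53 programme could then appear glutamine-dependent merely because the initiating stress never occurred.

1. Grow cells for about 16 hours with or without 4 mM glutamine, retaining glucose, serum and other amino acids. Treat for eight hours and harvest without refeeding.

2. Test vehicle, 1, 3 and 10 µM in both media. If you can manage only one deprived dose, begin at 10 µM. Evidence for that figure is narrow, so verify it in your cells and serum.

3. Assay p53 protein and pre-rRNA, using RT-qPCR for the 5′ external transcribed spacer. Normalise within each medium to vehicle, and select the lowest dose that shifts both. This decision determines whether the sequencing will be interpretable.

4. Read two flat results as probable underdosing. Consider a downstream block when pre-rRNA drops alone. Include an MDM2 inhibitor, which should raise p53 even without glutamine.

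5. Confirm reduced transcription by labelling nascent RNA, since abundance depends on both synthesis and lifetime. To check lifetime, add 20 µM actinomycin D, sample over an hour, and fit ln(abundance) against time. A slope of −k gives a half-life of ln(2)/k.

6. Establish what drives p53. CX-5461 also targets topoisomerase II, so DNA damage could contaminate your signature. Measure γH2AX, see whether uL5/uL18 knockdown abolishes induction, and compare BMH-21 after its own titration.

Then sequence biological replicates at the validated doses with matched vehicles. If the doses differ, include fed cells at the higher one to help separate concentration effects from nutrient effects. Validate the xenograft application separately, because even high doses may fail to induce p53 in tumours.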